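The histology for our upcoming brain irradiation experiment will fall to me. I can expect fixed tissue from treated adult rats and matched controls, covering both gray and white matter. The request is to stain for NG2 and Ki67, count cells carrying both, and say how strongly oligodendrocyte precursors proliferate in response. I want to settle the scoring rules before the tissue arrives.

My instinct is to accept any branched double-positive cell, but that rule can admit microglia. In adult male rats they can be NG2+ while dividing, and most hold on to their processes. A week after 10 Gy, young adults have roughly eight times the usual number of dividing microglia, potentially enough to distort my answer. The request specifies neither sex nor dose, so I need to see what happens in this tissue.

I'll stain a few brains per group for Iba1 alongside NG2 and Ki67, with single-label controls and one lacking the NG2 primary. In stacks spaced at 0.5 µm, I'll record the fraction, c, of double-positive cells with Iba1+ cytoplasm around the nucleus. Controls matter equally, because the pooled fold change is corrected by the factor (1 − c_treated)/(1 − c_sham).

Two negligible fractions would let me keep the simple count. Anything appreciable means trying an Iba1-negative rule, checking kept and rejected cells for PDGFRα, and reporting both populations. Iba1 goes into the first staining run.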